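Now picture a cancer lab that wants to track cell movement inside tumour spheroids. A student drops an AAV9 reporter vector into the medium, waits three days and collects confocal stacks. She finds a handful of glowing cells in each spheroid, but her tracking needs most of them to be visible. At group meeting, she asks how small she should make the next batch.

I would have her test the capsid first, starting with AAV6. In human kidney cultures, AAV6 can light up most of a monolayer or organoid, while AAV2 and AAV9 struggle even on fully exposed cells. So darkness need not mean poor penetration or slow expression. AAV6 looks promising in spheroids too, but the evidence is slim and rankings change between tissues. Put one reporter in all three capsids and add 100,000 vector genomes per cell. At 72 hours, count positive live cells against untreated controls and inspect the cores. Then discuss size.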